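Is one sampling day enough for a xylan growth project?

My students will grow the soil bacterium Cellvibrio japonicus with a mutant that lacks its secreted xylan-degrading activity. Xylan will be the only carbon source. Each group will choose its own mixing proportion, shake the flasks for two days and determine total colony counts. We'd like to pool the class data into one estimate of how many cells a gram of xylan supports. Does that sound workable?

Don't pool across proportions, because the proportion may change the answer. For Bacillus subtilis living on albumin, more protease non-producers means less growth by a set day, and a heavy excess can stall everyone. Your day-two counts could likewise reflect the inoculum more than the xylan. Other labs, using other microbes, get mixed outcomes, including late recovery and higher yields, so have the class find out.

Confirm that the mutant alone cannot use xylan. Then assign replicated mutant fractions, f, of 0, 0.2, 0.5 and 0.8. Everyone adds the same number of producers, P, plus P × f/(1 − f) mutants. Use high and low xylan, with glucose flasks as controls. Sample until counts stop climbing, and keep flat flasks going long after the producer-only ones level off. Extend the deadline for mixtures that catch up, and raise the producer share for those that don't.

Adding producers is not guaranteed to restore full yield. Even a small non-producing minority may cost something, and this series won't explain why.

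Base your per-gram estimate on the producer-only plateau, and report each mixture separately.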